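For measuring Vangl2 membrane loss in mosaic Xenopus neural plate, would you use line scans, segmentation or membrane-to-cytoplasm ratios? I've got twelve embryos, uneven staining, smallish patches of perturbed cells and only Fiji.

I'd use line scans across junctions, comparing perturbed and unperturbed cells in the same image to limit the effect of uneven staining. Take reference cells several rows from the patch, where the signal has levelled off, because polarity disruption can spread to neighbours.

Draw lines about 5 µm long and 1 to 2 µm wide on a membrane or actin channel, with Vangl2 hidden, at a consistent apical depth. Save them in ROI Manager and divide the Vangl2 peak by the flanking cytoplasm after subtracting background. Aim for ten junctions per group per embryo, matching orientation because Vangl2 is planar polarised, and keep patch borders separate. Then run a paired test on embryo means, with n = 12.

Check the raw peaks too, since rising cytoplasmic signal alone lowers the ratio. Hand-drawn membrane-to-cytoplasm ratios work better for punctate staining, while segmentation only pays off with crisp outlines and hundreds of cells.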